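When something shields a target from a reagent, the assay reports too little. Leaky E. coli can release plenty of peptide into a reactor, yet acid extraction recovers almost none, probably because tiny membrane sacs protect it. Added free peptide assays perfectly well.

Likewise, a chemical that blocks a transporter from the cell's inside can look weak even in large excess. Too little crosses the membrane, and its full effect appears only when detergent provides a way in.

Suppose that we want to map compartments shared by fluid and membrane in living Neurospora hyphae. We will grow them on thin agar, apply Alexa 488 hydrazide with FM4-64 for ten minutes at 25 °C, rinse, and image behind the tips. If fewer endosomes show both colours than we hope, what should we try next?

Again the reagents face an enclosure, so a shortfall may reflect entry. The fungal wall is the counterpart of those membranes. If one dye crosses it more slowly, early vesicles will carry a single colour, and shared compartments will seem distinct.

Dissolving the barrier would destroy what we want to map, so try delaying uptake. In Chara, short warm pulses mimic sorting, probably through unequal wall passage, and cold loading largely corrects this. Give chilled hyphae both dyes together for 45 minutes on ice, wash cold, and warm for about 40 minutes. These are algal timings, so check that growth resumes and vary the loading period. If the suspicion is right, overlap should exceed that in warm-loaded hyphae chased equally long.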